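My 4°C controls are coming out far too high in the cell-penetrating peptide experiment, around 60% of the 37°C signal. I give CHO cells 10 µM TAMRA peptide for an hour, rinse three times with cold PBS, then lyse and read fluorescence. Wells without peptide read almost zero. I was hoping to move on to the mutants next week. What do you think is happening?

Most likely you are measuring peptide stuck to the cell surface or plastic, which PBS removes poorly. Some could be real, since cationic peptides can enter directly at 10 µM, even in the cold.

Run one plate at both temperatures with 1, 3 and 10 µM, including peptide wells without cells. Prechill cells and solutions for 15 minutes. Compare PBS alone with three heparin washes (0.5 mg/ml) followed by trypsin, pelleting and lysis in fresh tubes, normalizing to protein.

Signal without cells implicates the plastic, while a drop after stripping means you should adopt that protocol for the mutants. If signal persists, image live cells, because fixation redistributes peptide. A bright rim means residual binding, whereas diffuse cytosolic signal in cells excluding a viability dye suggests direct entry. In that case, screen at both 2 and 10 µM.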